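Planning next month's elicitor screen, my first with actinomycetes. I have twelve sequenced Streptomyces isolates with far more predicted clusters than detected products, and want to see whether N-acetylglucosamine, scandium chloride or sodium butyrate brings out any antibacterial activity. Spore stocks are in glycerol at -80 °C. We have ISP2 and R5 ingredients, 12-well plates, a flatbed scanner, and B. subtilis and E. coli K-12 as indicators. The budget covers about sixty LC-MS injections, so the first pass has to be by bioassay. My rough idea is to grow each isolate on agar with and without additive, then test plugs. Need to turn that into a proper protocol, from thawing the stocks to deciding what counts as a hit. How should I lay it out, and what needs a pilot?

I would screen twelve isolates on both media with four treatments (three additives and water), giving 96 conditions, or eight plates per replicate and harvest day. Run two independent replicates, sampling on days four and seven. Keep one isolate per plate if cross-contamination appears.

First thaw the stocks on ice, check purity, titre and aliquot them. Pilot three isolates with N-acetylglucosamine at 10 and 50 mM, scandium at 20 and 200 µM, and butyrate at 5 and 25 mM, choosing the highest doses that preserve growth. N-acetylglucosamine often represses production on rich media, so try dilute ISP2 too.

Pilot the inoculum as well. Crowding can switch on untreated controls, probably through starvation, and might hide an elicitor's effect. This may not hold for your isolates, so compare 100, 10^3 and 10^4 spores per well, choosing a count that gives reproducible growth with small control zones.

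Use 2 mL of agar per well and your chosen spore count, incubating at 28 to 30 °C in a humid box. Scan, then transfer 6 mm plugs from similarly covered areas onto indicator lawns of fixed density, and read after overnight incubation. Include an antibiotic disc and uninoculated plugs for every medium and additive, since additives can inhibit on their own. Freeze the leftover agar for extraction.

Call a hit a new zone, or one at least 3 mm wider than its untreated control, in both replicates with clear blanks, then confirm it afresh. Equally large zones are inconclusive, so retest those more sparsely. Sixty injections will cover about eight hits as treated and untreated triplicates, leaving twelve for blanks and reruns. Prioritise new zones and activity against E. coli.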